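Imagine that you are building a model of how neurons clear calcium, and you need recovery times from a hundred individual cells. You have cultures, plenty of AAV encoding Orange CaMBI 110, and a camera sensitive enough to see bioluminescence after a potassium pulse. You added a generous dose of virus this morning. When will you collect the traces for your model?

Aim for day 4. You may expect a week to buy more photons, but this sensor clumps when overexpressed, and even day 5 can be too late. Cells with fluorescent puncta hardly glow and show no response, so you have no recovery to fit. That deadline is only lightly documented, so watch your own cells from day 3. If they are dim and smooth, another day may help. If they are spotted, start again and image sooner. Stagger your backup transductions, set spotted cells aside before opening any traces, and say how many you dropped.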